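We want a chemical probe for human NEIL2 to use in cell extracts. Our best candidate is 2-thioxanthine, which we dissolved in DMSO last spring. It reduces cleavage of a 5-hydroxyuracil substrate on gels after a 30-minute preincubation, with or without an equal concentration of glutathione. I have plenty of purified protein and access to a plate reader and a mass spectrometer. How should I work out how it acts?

A zinc finger can be oxidised even with equimolar glutathione present. Expect such a thiol to halve the rate at best, which a 30-minute endpoint can easily hide. The likely oxidant is the disulfide that 2-thioxanthine forms in DMSO, and the pure thione may do nothing at several hundred micromolar.

1. Examine your stock by LC-MS for disulfide. Carry fresh, reduced compound made up without DMSO through every test.
2. Set up 200 µl wells with 5 µM NEIL2 and 100 µM PAR, the zinc indicator 4-(2-pyridylazo)resorcinol. Use 25 mM HEPES/KOH pH 7.5, 70 mM KCl, 5% glycerol and 8% final DMSO, without EDTA. Give the DMSO-free preparation its own matched buffer.
3. Add compound from its inhibitory range up to 10 mM, if soluble. Include solvent alone, compound without protein, the oxygen analogue xanthine and a known zinc ejector.
4. Read at 500 nm for an hour at room temperature. Calibrate with zinc sulfate, with and without compound.
5. Fit zinc released per enzyme to A(1 − exp(−kt)). One finger should give A near one.
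6. Compare k without reductant, with equimolar glutathione and with TCEP at five times the compound concentration. Run these together, and test activity too.
7. Repeat after 20 minutes with 7.5 µM duplex bearing an uncleavable abasic analogue. Bound DNA need not protect.
8. Obtain non-reducing protein mass spectra, since chelation and unfolding also free zinc. A mixed disulfide adds the thione's mass minus 2 Da, while an internal one subtracts 2 Da.

Progressive release with flat negative controls, TCEP protection and a matching mass shift points to oxidation. Protection alone is insufficient. The evidence comes from few enzymes at high compound concentrations, so verify that zinc and activity disappear together at your working dose before moving into extracts.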